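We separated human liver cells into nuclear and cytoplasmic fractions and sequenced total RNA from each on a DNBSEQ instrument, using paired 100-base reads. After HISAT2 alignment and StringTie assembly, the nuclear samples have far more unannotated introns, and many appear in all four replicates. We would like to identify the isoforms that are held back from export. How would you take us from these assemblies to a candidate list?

Go back to the alignments first. Nuclear RNA is rich in unspliced introns and their repeats. When a repeat read differs from the reference, HISAT2 may score it better by splitting it across two nearby copies. The error recurs, so replication will not expose it, and it can mimic nuclear isoforms on your instrument too.

1. Run EASTR on each sample and the guide annotation. It tests whether the 100-base windows around a junction's ends resemble each other, then maps 30-base pieces to the genome to count copies. It also checks whether the joined exonic sequence exists unspliced in the genome.
2. Remove alignments supporting flagged junctions. Do not simply mask repeats, since some real splicing occurs there.
3. Confirm that removals are overwhelmingly unannotated and score poorly in SpliceAI. Inspect losses in tandem gene families.
4. Reassemble, report the flagged share for nucleus and cytoplasm separately, and recount distinct junctions.

Draw candidates from the nuclear excess that remains. The screen has little experimental validation, so test your favorites by RT-PCR and sequencing.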